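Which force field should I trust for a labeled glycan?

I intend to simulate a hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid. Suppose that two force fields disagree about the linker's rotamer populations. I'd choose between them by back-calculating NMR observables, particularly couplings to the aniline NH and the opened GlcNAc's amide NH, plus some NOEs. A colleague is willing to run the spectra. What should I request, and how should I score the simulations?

Your ranking will depend on having good couplings for both NH protons, so the key request is pH 9.4 at 5 °C. Spell that out, because a spectroscopist will probably default to about 6, expecting base to wipe out the amide. With your compound in the cold, the amide persists, and 9.4 gives the best access to both sites. A poorly resolved splitting would leave one of your disputed torsions barely tested.

Ask for a 1D proton spectrum under those conditions, at 1 mM in 95% H2O/5% D2O. Don't build your score around NH NOEs, whose usefulness at that pH is still in question. Get CH-to-CH NOEs from a separate 3 mM sample in 100% D2O at pH 6.0 and 5 °C, with a 700 ms mixing time.

Have your colleague compare nonexchangeable shifts before you use the datasets together. They barely move between these pH values for this molecule, supporting a common ensemble.

Then calculate couplings frame by frame with suitable Karplus curves and average them, since the linker occupies several conformers. Choose the force field that better reproduces both NH sites' couplings while satisfying the NOEs.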